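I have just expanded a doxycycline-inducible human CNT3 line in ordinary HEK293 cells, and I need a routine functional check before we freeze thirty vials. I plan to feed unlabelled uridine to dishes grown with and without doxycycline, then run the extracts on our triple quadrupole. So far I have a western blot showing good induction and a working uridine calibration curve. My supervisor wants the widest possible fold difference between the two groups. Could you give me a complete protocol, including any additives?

Most people would first add dipyridamole to shut down both native equilibrative transporters, ENT1 and ENT2. With unlabelled uridine, that can cost you about half your fold difference, because the control rises proportionally more than the induced signal. Your instrument measures the cells' own uridine along with what you add, and blocking its exit may trap it. Start instead with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and tends to leave controls low. Using no inhibitor is often nearly as good.

The trapping explanation is untested and the evidence comes from one cell system, so confirm the choice as follows.

1. Grow induced and uninduced cells on polyornithine-coated 60 mm dishes. Assign triplicates of each to no inhibitor, 50 nM NBMPR and 5 µM dipyridamole. Add substrate-free blanks for every condition and parallel dishes for protein.
2. Make buffer with 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄.
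3. Equilibrate each dish in 4 mL for at least 20 minutes at 37 °C.
4. Replace this with 2 mL of warm buffer containing 10 µM uridine and the assigned inhibitor, omitting uridine from blanks. Incubate for 10 minutes.
5. Wash four times with 4 mL of ice-cold buffer, lyse in 1 mL of methanol, and express uridine as pmol/min/mg protein.
6. Divide induced by uninduced for each condition and keep the one with the best ratio, even if another gives a bigger difference.
7. Inspect the blanks for an inhibitor-dependent rise, which suggests retained endogenous uridine. Do not subtract them, because they can make up half the control and leave an unstable denominator.

Set your pass mark from your own known-good batches. If you change substrate, compare the inhibitors again, since dipyridamole can come out ahead with gemcitabine.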